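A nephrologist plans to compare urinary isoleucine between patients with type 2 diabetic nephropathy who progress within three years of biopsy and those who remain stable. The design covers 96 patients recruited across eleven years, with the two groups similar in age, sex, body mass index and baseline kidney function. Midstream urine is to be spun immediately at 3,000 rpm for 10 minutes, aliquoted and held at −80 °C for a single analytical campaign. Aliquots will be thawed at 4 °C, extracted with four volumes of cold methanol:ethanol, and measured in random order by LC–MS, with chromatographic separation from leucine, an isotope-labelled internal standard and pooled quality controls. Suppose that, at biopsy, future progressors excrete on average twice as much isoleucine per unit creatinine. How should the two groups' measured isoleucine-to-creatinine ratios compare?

I'll follow the isoleucine from the bladder onward. It is a small, freely dissolved amino acid, far below its solubility limit, so the spin removes cells and debris while leaving both it and creatinine in the supernatant. Bacteria could consume it, or proteases could release more from the protein in nephropathic urine, but either would need time in warm liquid to rival a twofold difference. Prompt processing and cold thawing allow little.

Next comes the freezer, where I pause over the eleven years. If progressors happened to have older samples, decay could shrink their excess. Erasing it would require them to lose half their isoleucine relative to the stable group, though, and isoleucine has an unreactive hydrocarbon side chain and keeps well at −80 °C. Creatinine is also stable there, and any water loss concentrates both equally. Salts may precipitate on thawing, but should carry down little of either.

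In four volumes of alcohol, proteins precipitate while isoleucine stays dissolved. Unlike tryptophan, it binds albumin very little, so heavier proteinuria won't pull it into the pellet. At the instrument, leucine could masquerade as isoleucine, but it is chromatographically separated. The labelled standard corrects ion suppression, and random order keeps drift from favouring either group. Finally, dividing by creatinine gives exactly the quantity in which the difference was supposed.

I find no step that removes or adds appreciable signal in one group. I expect the progressors' measured isoleucine-to-creatinine ratios to average about twice those of the stable patients, with individual values overlapping.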